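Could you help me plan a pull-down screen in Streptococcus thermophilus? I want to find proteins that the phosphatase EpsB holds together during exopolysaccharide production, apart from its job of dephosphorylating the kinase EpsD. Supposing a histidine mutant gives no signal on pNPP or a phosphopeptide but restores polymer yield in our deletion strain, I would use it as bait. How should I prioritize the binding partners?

First establish that there is a scaffolding role to explain. A related phosphatase, Php1 H64A, looks inactive on both of your test substrates yet dephosphorylates its kinase in vitro, so your rescue could be catalytic.

Incubate phosphorylated EpsD with mutant, wild type or buffer, and immunoblot for phosphotyrosine relative to total EpsD. Wild type must strip the phosphate. If the mutant leaves it intact, run the screen and prioritize partners shared with wild type. If the mutant removes phosphate, postpone the screen and repeat the rescue with a substitution that leaves EpsD phosphorylated.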